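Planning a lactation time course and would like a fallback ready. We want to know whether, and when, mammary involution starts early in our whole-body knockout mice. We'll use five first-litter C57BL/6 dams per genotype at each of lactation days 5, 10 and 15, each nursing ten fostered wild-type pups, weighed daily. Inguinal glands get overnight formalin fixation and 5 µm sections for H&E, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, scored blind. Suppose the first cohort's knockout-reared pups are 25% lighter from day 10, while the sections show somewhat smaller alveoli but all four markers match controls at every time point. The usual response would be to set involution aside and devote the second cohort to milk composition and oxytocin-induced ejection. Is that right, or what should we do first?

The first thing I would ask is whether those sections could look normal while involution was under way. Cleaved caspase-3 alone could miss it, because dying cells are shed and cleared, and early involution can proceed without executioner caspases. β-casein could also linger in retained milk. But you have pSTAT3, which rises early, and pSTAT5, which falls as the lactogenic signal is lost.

Together they should detect involution in the tissue on the slide. How much of the milk supply does that tissue represent? The pups' weight reflects five pairs of glands, and you have sectioned only the inguinal position. Involution is controlled locally, as an unsuckled gland shows by regressing beside working neighbours. Losing two or three glands out of ten could plausibly slow growth substantially while leaving your markers untouched.

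That establishes a gap, but nothing in your results says that other glands have regressed, or which. It took an experiment to show that the thoracic #3 glands can involute early while the same dam's inguinal #4 glands show merely smaller alveoli and normal markers. The evidence is narrow, so this is a possibility to test in your line.

I would not set involution aside yet. Inspect all five pairs and run the same histology and four markers on #3 alongside #4 at days 5, 10 and 15, comparing genotypes within each position. Collect both from the first cohort so that the fallback needs no extra dams. Record which teats are suckled, since abandonment would itself cause regression. If #3 and any visibly abnormal glands also show no involution, give the second cohort to milk composition and ejection.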